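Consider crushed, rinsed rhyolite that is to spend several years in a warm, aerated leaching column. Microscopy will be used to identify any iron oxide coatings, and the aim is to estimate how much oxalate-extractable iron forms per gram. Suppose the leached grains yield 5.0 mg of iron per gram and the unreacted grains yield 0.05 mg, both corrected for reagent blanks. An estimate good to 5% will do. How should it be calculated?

A hasty rejection of subtraction would discard a sound estimate. Write the final yield as F = N + S, where N is new material and S is the starting material's remaining contribution. Subtracting the unreacted yield U gives F − U = N − (U − S).

The error, U − S, matters when leaching shrinks a starting pool that rivals the new products, as it can in crushed basalt. Here U is one hundredth of F, so even losing all of it shifts the answer by about 1%. Subtract as usual and report 4.95 mg per gram.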